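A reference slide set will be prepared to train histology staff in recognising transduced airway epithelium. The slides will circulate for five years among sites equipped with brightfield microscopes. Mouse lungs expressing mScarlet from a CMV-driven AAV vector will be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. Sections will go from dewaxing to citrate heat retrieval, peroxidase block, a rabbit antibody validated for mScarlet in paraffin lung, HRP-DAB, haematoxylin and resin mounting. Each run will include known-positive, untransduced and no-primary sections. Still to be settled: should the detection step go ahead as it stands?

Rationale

The detection method has to reveal mScarlet after paraffin processing and remain readable by brightfield for five years. Two days in formalin, followed by solvents and hot wax, may diminish the protein's own fluorescence, but the stain depends only on an antibody recognising it. Crosslinking could mask the epitope, yet this fixation time is within ordinary practice, citrate retrieval is included, and the antibody is validated in paraffin lung. A retrieval failure would also show in the known-positive section.

False signal deserves attention because trainees could learn it as the real pattern. Lung contains red cells and granulocytes with peroxidase activity, along with macrophages that may carry brown pigment. The peroxidase block addresses the enzyme activity, and the no-primary section exposes whatever remains, including pigment. A rabbit primary avoids the endogenous immunoglobulin background associated with mouse antibodies on mouse tissue. Any binding of the primary to mucus or normal epithelium would appear in the untransduced lung.

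Expression from CMV can decline in airways, and AAV transduction is often patchy, so some cells carrying vector may remain unstained. That would matter in a measurement of delivery efficiency. Here the purpose is to teach recognition of reporter-positive epithelium, for which stained cells beside unstained neighbours are useful, and a different detection chemistry would not recover protein that was never made.

The remaining question is permanence. Oxidised DAB forms an insoluble deposit that tolerates dehydration, clearing and resin mounting, and it ordinarily lasts well beyond five years. Haematoxylin may soften somewhat with age, but it should continue to show the airway architecture, and both colours are visible on the microscopes the sites already have.

None of these considerations exposes a gap in the protocol or its controls. The detection step should go ahead as written, with high confidence that it will yield a durable and interpretable teaching set.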